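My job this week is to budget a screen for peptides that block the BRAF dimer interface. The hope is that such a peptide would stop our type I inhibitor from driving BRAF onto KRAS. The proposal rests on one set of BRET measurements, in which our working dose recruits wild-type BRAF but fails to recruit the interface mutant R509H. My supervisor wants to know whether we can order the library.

The order should wait for a binding measurement. R509H can weaken type I binding several-fold, so perhaps our inhibitor just occupied less of it. In that case, blocking dimers might achieve nothing.

I'll run tracer competition on dilute, purified wild-type and mutant domains, measuring each one's tracer Kd to get Ki = IC50 / (1 + [tracer]/Kd). Matching Ki values, together with confirmed loss of cellular dimers, would support buying the library. A higher mutant Ki means retesting recruitment at demonstrably saturating doses before we spend anything.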